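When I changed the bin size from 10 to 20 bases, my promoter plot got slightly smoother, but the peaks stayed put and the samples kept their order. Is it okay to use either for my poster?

Yes, either is fine. Larger bins average over more bases, so slight smoothing is expected, and the unchanged peaks and sample order show that your conclusion holds with both.

I'd use 20 bases, since smoother lines are easier to read from a distance. Choose 10 if you want to point out a narrow feature, such as two closely spaced peaks. Keep the same bin size across the plots you're comparing, give it in the legend, and export as PDF or SVG so the lines stay sharp at poster size.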